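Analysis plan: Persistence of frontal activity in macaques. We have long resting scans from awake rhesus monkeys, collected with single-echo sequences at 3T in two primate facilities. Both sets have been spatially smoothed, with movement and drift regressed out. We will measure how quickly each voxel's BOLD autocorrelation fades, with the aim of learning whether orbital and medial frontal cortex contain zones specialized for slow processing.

Signal loss near air spaces may lengthen autocorrelation through slow artifacts, so raw maps could show false slow zones. We will calculate temporal signal-to-noise ratio (tSNR) as each voxel's mean before denoising divided by its temporal standard deviation. Within each facility, we will regress decay time on tSNR, then correlate the residual maps between facilities. Only zones that recur will remain candidates, though anatomical artifacts can also recur. Human findings are mixed and may not transfer to monkeys, so we will first plot decay against tSNR.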